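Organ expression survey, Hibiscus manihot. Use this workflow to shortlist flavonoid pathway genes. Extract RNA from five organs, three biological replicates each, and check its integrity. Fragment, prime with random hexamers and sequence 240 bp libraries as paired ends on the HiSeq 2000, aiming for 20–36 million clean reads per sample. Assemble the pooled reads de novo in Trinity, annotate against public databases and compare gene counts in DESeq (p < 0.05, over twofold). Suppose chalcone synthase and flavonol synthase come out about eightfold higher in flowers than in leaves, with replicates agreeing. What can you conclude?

Let's start with whether we could run out of reads. At 20–36 million per sample, a transcript making up roughly one ten-thousandth of the mRNA gets a few thousand reads, and an eightfold lower level still gets hundreds. Counting noise is then under 10%, against an eightfold difference. This assumes the usual poly(A) selection or rRNA depletion, which should be written into the workflow. Without it, random priming would spend roughly 90% or more of our reads on rRNA. We would lose weak genes, although abundant pathway transcripts would probably remain measurable.

Next, could library preparation distort the ratio? Hexamer priming, GC content and transcript length can change how efficiently a sequence is counted, even severalfold. But we compare the same sequence between organs, so those factors largely cancel. To erase our result, the bias would have to differ eightfold between flowers and leaves consistently across replicates, or fourfold just to bring it down to the cutoff. That is implausible with intact RNA prepared alike. DESeq's normalisation also largely handles the share of leaf reads taken by abundant photosynthetic transcripts.

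Then we have the assembly. Trinity can split one gene into several contigs or merge close relatives, and chalcone synthase belongs to a gene family. However, all samples are counted against one pooled assembly. Splitting generally lowers counts in both organs, while merging gives a combined ratio for the copies. Either can blur which copy responds, but neither is likely to invent an eightfold rise in two different enzymes of one pathway.

We can conclude that chalcone synthase and flavonol synthase transcripts are substantially more abundant in flowers than in leaves, by roughly eightfold, and both belong on the shortlist. They are good candidates for floral flavonol biosynthesis, with enzyme activity and flavonoid content being separate measurements.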